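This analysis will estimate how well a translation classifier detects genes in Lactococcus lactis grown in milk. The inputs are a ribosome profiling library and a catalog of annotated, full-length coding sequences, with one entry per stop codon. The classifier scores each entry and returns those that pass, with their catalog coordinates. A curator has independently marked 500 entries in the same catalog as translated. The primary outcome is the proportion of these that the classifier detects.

Predictions are commonly matched to genes by stop codon, which overstates recovery when a caller reports short internal fragments that end at the gene's stop. Such output calls for a reciprocal overlap requirement, such as 70%. Here, however, the classifier only accepts or rejects complete entries from the catalog used for labeling. A shared stop therefore identifies an identical interval, and every overlap cutoff would retain that match. We will match on replicon, strand and stop position, and report the number of marked genes detected divided by 500.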